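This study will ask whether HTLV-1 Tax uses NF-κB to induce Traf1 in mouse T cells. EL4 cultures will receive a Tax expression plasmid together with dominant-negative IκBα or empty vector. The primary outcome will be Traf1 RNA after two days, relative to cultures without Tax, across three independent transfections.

A quick analysis could mistake a shortage of Tax for a requirement for NF-κB. Blockade depletes Tax protein in human Jurkat cells despite little mRNA change. Because laboratories report mixed results and EL4 may differ, we will immunoblot Tax at every RNA harvest.

If Tax is evident and unaltered, the standard comparison applies. If it declines, we will attempt to match it by reducing Tax plasmid in unblocked cultures, keeping total DNA fixed. Only substantially weaker induction under blockade at equal Tax protein will count as support for an additional NF-κB role.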